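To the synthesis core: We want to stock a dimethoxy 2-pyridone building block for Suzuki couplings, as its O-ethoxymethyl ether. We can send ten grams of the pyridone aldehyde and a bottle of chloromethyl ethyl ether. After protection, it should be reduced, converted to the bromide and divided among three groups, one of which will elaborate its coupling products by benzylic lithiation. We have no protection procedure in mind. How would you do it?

Reply: Your substrate can react at either of two atoms, and the customary way of choosing was worked out with electrophiles unlike yours. Borrowing conditions across such a gap can deliver the other isomer, and a clean reaction gives no hint that it has happened.

The custom in question is a silver salt in a non-polar solvent. With chloromethyl ethyl ether, silver carbonate can give complete N-alkylation, and less polar solvents tend the same way without it. The reagent's oxocarbenium character is the probable, but unproven, explanation. We would be distributing the wrong building block with the right mass. Your lithiation group could suffer most, because N-protected coupling products can take on the normal anion colour with LDA and then fail to add to a ketone.

We propose a trial in dry DMF at 0.3 M, with no silver. We will add DIPEA (2 equivalents), followed by the chloromethyl ether (3 equivalents, handled as a volatile carcinogen), and stir for 3 hours at room temperature. After adding water and extracting with ethyl acetate, we will measure the isomer ratio by NMR. Experience is limited, but we anticipate about 4:1 O:N, and roughly a two-thirds yield after chromatography. If the ratio is poor, we will adjust solvent polarity first. Only material with its acetal carbon near 91 ppm will go on to reduction and bromination.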